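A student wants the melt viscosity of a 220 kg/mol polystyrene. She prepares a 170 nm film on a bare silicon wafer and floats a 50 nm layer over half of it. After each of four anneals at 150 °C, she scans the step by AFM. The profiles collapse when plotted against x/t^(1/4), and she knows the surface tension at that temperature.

**1. When would slip distort such a measurement?**

It matters on smooth amorphous fluoropolymer, where polystyrene above roughly 100 kg/mol keeps a slip length near 300–350 nm even in slow levelling. Ignoring that makes thin films seem several times less viscous.

**2. Does that apply to her sample?**

No. Her film lies on bare silicon, where polystyrene slip is negligible during levelling.

**3. How should she obtain the viscosity?**

She should fit the usual no-slip equation, ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³], using her measured thicknesses. The viscosity is the surface tension divided by v, with no correction.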